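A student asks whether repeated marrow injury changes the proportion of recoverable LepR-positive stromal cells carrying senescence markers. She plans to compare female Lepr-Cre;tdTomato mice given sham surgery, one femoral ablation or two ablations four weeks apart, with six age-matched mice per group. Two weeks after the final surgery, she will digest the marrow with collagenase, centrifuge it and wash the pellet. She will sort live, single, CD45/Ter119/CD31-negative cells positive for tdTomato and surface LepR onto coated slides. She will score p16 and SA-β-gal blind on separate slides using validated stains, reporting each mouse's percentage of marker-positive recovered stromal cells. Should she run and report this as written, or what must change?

The assumption we would most easily take on trust is that the cells reaching the slide resemble those in the femur. They might not. Enlarged senescent cells could break during digestion or sorting, fibrotic marrow could release cells poorly, and lipid-laden descendants would float away from the pellet. Two ablations might worsen each loss. That would matter for a claim about all stromal cells in the bone, but both her question and her reported percentage concern recovered cells. Mature adipocytes also fall outside the stromal population she has defined.

Could the gate mean something different after injury? The tdTomato label persists in descendants that have become bone or fat cells, so alone it would mix changes in fate with changes in senescence markers. Requiring surface LepR addresses that, and all groups undergo the same digestion. Macrophages could contribute misleading β-galactosidase activity, but CD45 exclusion, singlet gating and two positive markers leave them little room.

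Timing also holds up. Both injured groups are collected two weeks after their last surgery and are age-matched, so the repeated injury is not simply the fresher one. Anything persisting from the first ablation is part of the cumulative effect she is asking about. Neither p16 nor SA-β-gal proves permanent arrest, and separate slides cannot show coexpression, but she claims only marker positivity, scored blind with validated stains. Sorting directly onto slides avoids culture-induced changes. Six mice per group could miss a small difference, yet the mouse is correctly her unit of replication.

She should run and report it as written. We are confident that the design supports the comparison she proposes, each mouse's percentage of recovered LepR-positive stromal cells carrying each marker.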